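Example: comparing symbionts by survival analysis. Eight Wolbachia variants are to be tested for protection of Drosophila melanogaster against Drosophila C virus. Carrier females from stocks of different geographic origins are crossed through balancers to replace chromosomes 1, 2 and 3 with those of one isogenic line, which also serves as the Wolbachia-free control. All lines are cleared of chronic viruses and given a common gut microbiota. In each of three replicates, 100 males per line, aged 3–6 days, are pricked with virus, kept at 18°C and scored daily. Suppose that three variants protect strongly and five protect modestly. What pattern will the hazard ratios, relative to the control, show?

I want to know whether anything besides Wolbachia could separate these lines, so I'll start with the crosses. They replace the three major chromosomes, but each variant keeps its original mitochondria, and the small fourth chromosome is uncontrolled. To rearrange the groups, those leftovers would need to alter viral mortality about as much as the symbiont does. Wolbachia can delay death from this virus by days, and I have no reason to expect comparable effects from them. They might nudge the order of similar variants.

Next I'll consider the cleaning. Removing chronic viruses, usually by bleaching eggs, also strips the gut bacteria, but those are restored in common. Bleach acts on the egg surface and leaves the Wolbachia inside intact. The control is the isogenic line itself, so the design requires no antibiotic cure that could selectively harm its mitochondria.

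Then there is the handling. The needle wounds the fly and can introduce bacteria, but it does so in every line, and the few wound deaths should come before the viral ones. Could 18°C suppress the symbiont? Cool rearing can weaken protection, but these males are cooled as adults with their Wolbachia already established. The lower temperature also slows the infection, helping daily scoring resolve differences. Any shortening of lifespan by abundant symbionts should come mostly after the viral deaths in flies this young.

I therefore expect all eight hazard ratios to fall below the control's value of 1, in two groups. The three strong protectors will have the lowest ratios, and the five modest protectors will lie between them and 1. As rough illustrations only, that might mean 0.1–0.2 and 0.4–0.7. With 300 males per line, the groups should be distinguishable, although neighbouring variants within a group may not be.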